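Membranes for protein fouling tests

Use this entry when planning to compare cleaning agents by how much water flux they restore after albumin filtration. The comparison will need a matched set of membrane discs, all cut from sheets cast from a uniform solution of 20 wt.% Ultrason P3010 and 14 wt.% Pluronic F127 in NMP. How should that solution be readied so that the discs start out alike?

At 14 wt.% additive, this solution demixes with heat, so further cooking cannot make it uniform.

1. Complete hot mixing and degassing first, because later warming promotes separation.
2. Cool, seal and chill to about −16 °C, trying overnight first. This treatment clears the solution on its return to room temperature.
3. Let it reach 20–25 °C unheated, keeping it closed to exclude condensation.
4. Confirm clarity and cast every sheet promptly in one session, because haze may return and leave later sheets with a different starting solution.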